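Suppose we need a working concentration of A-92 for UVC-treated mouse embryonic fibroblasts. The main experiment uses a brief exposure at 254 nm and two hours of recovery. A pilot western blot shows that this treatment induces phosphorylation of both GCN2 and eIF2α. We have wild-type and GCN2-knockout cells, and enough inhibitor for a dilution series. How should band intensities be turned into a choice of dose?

The natural first move is to add inhibitor until GCN2 autophosphorylation, at Thr899 in human numbering, disappears. This assumes that the kinase stops modifying itself and its substrate at the same dose. Yet A-92 can block eIF2α phosphorylation with autophosphorylation largely intact. Following that band can therefore lead to overdosing or to dismissing an effective drug.

Start instead from what produces the substrate signal. Phospho-Ser51 reflects basal phosphorylation, stress-induced phosphorylation and any stress caused by the drug. We want to remove the second contribution without adding the third.

1. To separate them, run vehicle and twofold steps from 1.25 to 20 µM, each with and without UVC. Match the main experiment's exposure and recovery, keeping the drug present.

2. Probe phospho-Ser51, total eIF2α and a loading control. Band intensity depends on protein amount, so define R as phosphorylated divided by total eIF2α.

3. Let R0 be the unstressed vehicle value and Rs the stressed vehicle value. The full response is then Rs − R0.

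4. Let Rd be the value with stress and drug. The remaining response is Rd − R0, so the fraction remaining is F = (Rd − R0) / (Rs − R0).

5. F cannot distinguish incomplete inhibition from drug-induced phosphorylation. We must therefore also require that the matching drug-only value does not exceed R0.

6. Take the lowest dose meeting that condition with F near zero, however strong phospho-GCN2 remains. The window can be just a few-fold wide, and a rebound in F suggests you have passed it.

If the stimulus also activates PERK, PKR or HRI, zero is out of reach, and the target becomes the level in stressed knockout cells.

The evidence for this mismatch is limited and varies among labs. Test your choice by confirming that the knockout shows similar Ser51 suppression and a similar phenotype.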